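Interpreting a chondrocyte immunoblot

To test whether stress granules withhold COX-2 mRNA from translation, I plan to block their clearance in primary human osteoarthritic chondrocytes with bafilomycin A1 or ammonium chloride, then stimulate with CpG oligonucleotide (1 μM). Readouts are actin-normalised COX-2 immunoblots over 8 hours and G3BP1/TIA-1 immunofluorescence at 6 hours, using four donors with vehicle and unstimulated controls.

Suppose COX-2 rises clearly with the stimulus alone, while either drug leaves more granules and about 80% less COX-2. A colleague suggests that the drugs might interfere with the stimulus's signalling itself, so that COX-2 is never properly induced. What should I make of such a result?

That result would not show that stress granules withhold COX-2 mRNA. Your colleague's explanation is the more likely one, and you would expect a large fall in COX-2 even if the granules played no part.

CpG oligonucleotides signal through TLR9 in endosomes, where receptor processing and productive ligand recognition depend on low pH. Bafilomycin A1 stops the proton pump that acidifies these compartments, and ammonium chloride neutralises them as a weak base. The action you are using to block autophagic clearance therefore also blocks the start of your signalling pathway. Since the drugs are present before CpG arrives, this could easily account for the whole 80% reduction.

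Agreement between the two drugs offers no reassurance, because they share this effect. The extra granules could simply accumulate alongside failed induction, and G3BP1/TIA-1 staining does not tell you which transcripts they hold. Neither the vehicle controls nor replication across four donors separates these explanations.

The most useful first check is COX-2 mRNA by RT-qPCR, using an extraction that recovers granule-associated RNA, together with an early signalling readout such as IκBα loss or p65 nuclear entry. Sequestration predicts intact signalling and well-induced mRNA with little protein. A TLR9 block predicts weak signalling and little mRNA.

To test your hypothesis, switch to IL-1β, which induces COX-2 strongly in chondrocytes through a surface receptor, and confirm that mRNA induction survives the drugs. If protein still falls, look for COX-2 mRNA in granules by FISH and for its loss from polysomes. Restoring the protein by preventing granule assembly, for example through G3BP1/2 depletion, would then be good evidence that the granules are responsible.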